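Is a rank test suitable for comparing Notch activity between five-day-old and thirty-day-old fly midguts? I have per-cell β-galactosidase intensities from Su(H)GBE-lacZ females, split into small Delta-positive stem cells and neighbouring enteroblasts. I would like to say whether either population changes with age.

Change the reporter before choosing a test. Su(H)GBE-lacZ cannot see the weak baseline Notch activity in stem cells, so you would largely be ranking noise for that population. Repeat both ages with E(spl)mβ-lacZ, which generally marks stem cells faintly and enteroblasts intensely. Keep identifying stem cells by Delta, subtract the median of age-matched reporter-free cells, and retain the dim values. At each age, verify that adult-induced Notch RNAi removes the stem cell signal. Describe any shifts cautiously, since the reporter has only qualitative support and β-galactosidase accumulates.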